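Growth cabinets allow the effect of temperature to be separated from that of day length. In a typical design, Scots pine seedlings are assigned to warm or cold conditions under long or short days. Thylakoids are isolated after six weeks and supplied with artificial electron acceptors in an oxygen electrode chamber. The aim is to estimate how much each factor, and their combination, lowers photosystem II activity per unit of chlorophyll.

All four groups should be assayed from zero oxygen. Pine thylakoids carry out light-driven oxygen uptake that artificial acceptors do not prevent, and cold acclimation strengthens it. In air, the treatment thus alters both production and consumption, and extra consumption is mistaken for lost photosystem II activity. Neither randomisation nor a dark baseline removes this bias.

Fill the chamber with buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, close it, and pass nitrogen through until the signal is zero. Introduce the thylakoids in darkness and continue the gas until the oxygen carried in with them has also gone. Shut off the gas, seal without bubbles, and illuminate at once for one minute.

Use the early linear rise, since newly made oxygen can sustain uptake. The net rate in µmol O₂/mg chlorophyll/h is the drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Analyse these rates by treatment, and give the net one-minute yields as well.

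Support for the procedure is narrow, so test paired aliquots from each group in air. Depressed or reversed traces reveal oxygen-dependent interference.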